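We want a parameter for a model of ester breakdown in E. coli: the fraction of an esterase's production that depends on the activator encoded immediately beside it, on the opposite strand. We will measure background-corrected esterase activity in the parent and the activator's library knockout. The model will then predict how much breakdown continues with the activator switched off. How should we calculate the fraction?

Most people would first calculate f = 1 − K/P, where K is knockout activity and P is parent activity. Deriving that formula shows what it requires.

Assume activity tracks production and consists of a basal part B plus an activator-dependent part A. Then P = B + A, and the desired fraction is A/(B + A).

The knockout eliminates A, but its deletion may also cut into the esterase locus. Let q be the factor by which this changes basal output. Then K = qB, so the calculated fraction is 1 − qB/(B + A). The usual formula assumes q = 1.

Losing the esterase promoter and start codon very likely makes q zero. You then obtain f = 1 even if A is zero, and the model predicts complete shutdown regardless of the true regulation. Replicates all share the same q.

Therefore, sequence both cassette junctions and examine both strands of the missing interval. If it includes esterase coding or control DNA, report a combined disruption and build a narrower deletion inside the activator gene, sparing the intergenic region. Take K only from a verified strain with an intact esterase locus, with the cassette controlled for.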